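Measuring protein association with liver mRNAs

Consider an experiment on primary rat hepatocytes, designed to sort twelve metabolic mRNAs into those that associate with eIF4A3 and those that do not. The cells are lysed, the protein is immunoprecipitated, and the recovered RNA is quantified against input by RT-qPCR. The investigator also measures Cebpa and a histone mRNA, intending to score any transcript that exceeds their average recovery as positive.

Both transcripts setting the threshold are intronless, and neither has been shown to be unbound. Although splicing deposits the exon junction complex, its subunits eIF4A3 and Casc3 also crosslink to single-exon RNAs in human cells, at levels between control and spliced RNA. Such a threshold can therefore classify weak binders as nonbinders.

The proper baseline is the same amplicon in a parallel precipitation containing an equal quantity of matched nonimmune antibody. For each precipitation, percent input equals 100 × f × 2^(Cq_input − Cq_IP), with f the ratio of input volume to lysate volume per IP. The quotient of specific and control recoveries is the enrichment, which is evaluated logarithmically across independent preparations. Cebpa and the histone message undergo the same calculation, with no-RT controls, as a comparison class expected to bind weakly.

Observations vary among laboratories, and a given reference may introduce almost no error under a given protocol. Each must be validated in the hepatocytes themselves. An acceptable negative is recovered at roughly the control level and shows no decline after verified eIF4A3 depletion.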